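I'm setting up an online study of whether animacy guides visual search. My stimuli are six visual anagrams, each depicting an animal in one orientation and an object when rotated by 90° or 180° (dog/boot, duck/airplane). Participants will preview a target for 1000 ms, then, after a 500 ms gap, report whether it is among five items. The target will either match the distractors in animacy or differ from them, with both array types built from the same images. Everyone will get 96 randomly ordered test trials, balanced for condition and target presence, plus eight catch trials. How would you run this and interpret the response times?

What would response time actually register here? It falls whenever the target is easier to distinguish from its neighbours, whatever the reason. Using the same images in both array types equates colour and texture, but rotation still changes their layout, so I need to consider orientation and aspect ratio.

If animacy did nothing, could a mixed-array advantage survive? It could if the animals were consistently wide and the objects consistently tall, making a mixed target the odd shape out. But 180° rotations preserve aspect ratio and axis, while 90° rotations only help if the images are appreciably elongated and their axes sort by category. Otherwise, orientation varies within both array types and I would expect little difference. With six images a chance alignment is possible, but nothing described suggests a strong one. Filled, unrecognisable outlines of the same images would check this cheaply, since a shape-driven advantage should persist with them.

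I also wonder about a dog target appearing beside its own boot, which would make some mixed trials harder. Six anagrams are enough to avoid that, because even absent trials can use the other five.

I would run it as planned, with 24 trials per cell, preloaded images, and equally sized items at equal distances from fixation, using each image in both orientations and roles. I would screen on the catch trials, then compare each participant's correct mixed and uniform response times, separately for present and absent trials, with accuracy alongside. I expect mixed arrays to be modestly faster, roughly by tens of milliseconds, and would read that as animacy aiding search beyond colour and texture, with the outline comparison as supporting evidence. One set size measures an overall advantage, so I would not claim pop-out or a shallower search slope.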